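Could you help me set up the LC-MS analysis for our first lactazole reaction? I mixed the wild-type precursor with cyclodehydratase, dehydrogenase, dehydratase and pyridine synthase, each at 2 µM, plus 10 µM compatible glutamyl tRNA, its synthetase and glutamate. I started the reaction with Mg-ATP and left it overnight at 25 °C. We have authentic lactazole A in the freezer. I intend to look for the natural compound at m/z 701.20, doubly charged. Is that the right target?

Yes, it is. A different main product would be expected if the enzymes had been added in stages. Finishing dehydration before the pyridine synthase arrives gives mainly a product 18 Da light, while adding dehydratase and synthase together to preformed azoles gives one 18 Da heavy. Your tube held every enzyme when the ATP went in, and that schedule gives native lactazole. Go ahead with the ordinary analysis.

1. Calculate the modified precursor mass. Starting from your construct's monoisotopic mass, including any tag, subtract 20.026 Da for each azole and 18.011 Da for each of the four native dehydrations.

2. Subtract the mass of the released leader amide and another 18.011 Da for ring closure. This gives the neutral macrocycle. Add two protons at 1.007 Da each and divide by two, which should return your target of 701.20.

3. Extract that ion with a window of about 0.1 m/z. As routine practice, also extract the ions one water away, at 692.20 and 710.21. Expect no more than traces there.

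4. Extract the leader amide. It is released when the ring closes, so it provides a second sign that the last enzyme worked.

5. Inspect about 100 m/z on either side of the quadruply charged precursor. Any linear material that stalled along the way should appear in this range.

6. Run your authentic sample on the same gradient with the same collision settings. Compare retention times and MS/MS spectra, since intact mass alone does not establish where the modifications sit.

If retention and fragmentation both agree, report the product as lactazole A, treating relative peak areas as semiquantitative. You have no reason to change the reaction or to prepare staged versions for this purpose. Use the same recipe for your next batch.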